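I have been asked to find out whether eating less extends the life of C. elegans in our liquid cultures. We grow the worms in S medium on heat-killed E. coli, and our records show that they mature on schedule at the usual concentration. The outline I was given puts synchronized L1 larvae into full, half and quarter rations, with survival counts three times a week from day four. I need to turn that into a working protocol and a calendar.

The outline assumes that less food will merely slow the larvae down. On heat-killed bacteria, even a half ration can send them into dauer, an arrested larval stage, probably because heating destroys nutrients they need. Live bacteria can tolerate dilution by a few tens of times, so they are a poor guide. Our records show only that the full ration meets the minimum.

My main change is therefore to raise every larva on the proven ration and reduce the food only in adulthood.

First, I will fix the heating temperature, heating time, storage and worm density, since each could move the threshold. I will then grow one population on full food, wash the young adults and divide them among the three rations. If I rear them on live bacteria instead, I will plate a sample after washing to check for carryover.

If the question requires restriction from L1, the calendar must wait for a pilot. I will test the actual batch at 200, 100, 75, 50 and 25 percent of standard, beside matched live-food cultures to isolate the effect of heating. Every day for about a week, I will record the fraction that are adults. Thin, dark, non-pumping larvae are suspected dauers, which I can confirm by their survival in 1 percent SDS.

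I will keep only rations at which nearly all larvae mature, because following a few escapers would give me a biased cohort. If a ration fails, I can dilute less, raise the baseline or return to adult restriction. Adding peptone can itself shorten life, so I will avoid that fix.

Either way, I will confirm adulthood in every group before scoring survival and retest each new batch. The evidence for a twofold limit is thin, and our food may have more margin. Only the survival curves will tell me which ration, if any, extends life.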